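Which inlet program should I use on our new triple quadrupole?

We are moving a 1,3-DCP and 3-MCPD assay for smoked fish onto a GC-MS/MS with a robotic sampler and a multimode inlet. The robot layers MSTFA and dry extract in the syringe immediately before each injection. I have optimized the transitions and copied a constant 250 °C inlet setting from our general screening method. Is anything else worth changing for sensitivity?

Change the inlet, because even a triple quadrupole cannot detect derivative that never formed. Your chemistry happens in the liner, and 250 °C likely removes the MSTFA too quickly, given its boiling point of about 130 °C. A fixed setting near 100 °C should help, though yields tend to stay below half. Better still, inject at 60 °C, climb at 2 °C/s to 250 °C and keep the split closed for 120 seconds. Expect about half to most of the possible response. Evidence across labs is mixed, so test these settings using absolute areas against a vial-derivatized standard.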